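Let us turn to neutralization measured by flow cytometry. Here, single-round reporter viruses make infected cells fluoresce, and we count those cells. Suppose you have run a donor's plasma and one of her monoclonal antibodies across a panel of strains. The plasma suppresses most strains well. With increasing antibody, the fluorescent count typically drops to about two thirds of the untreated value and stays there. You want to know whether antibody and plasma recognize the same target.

Ask for IC50, and this antibody looks inactive, because the count never halves. Yet its specificity could be exactly right.

So, for every strain, find the concentration that removes 20% of the untreated count. That is absolute IC20, calculated as m × [20/(T − 20)]^(1/h) from the fitted midpoint m, slope h and inhibition plateau T, which must exceed 20. Require a repeatable, dose-dependent crossing within your tested doses. Check this working threshold by confirming that irrelevant antibody stays below it and weak neutralizers remain narrow.

Now compare with plasma. A common target predicts the same sensitive strains, with low IC20 accompanying high ID50.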